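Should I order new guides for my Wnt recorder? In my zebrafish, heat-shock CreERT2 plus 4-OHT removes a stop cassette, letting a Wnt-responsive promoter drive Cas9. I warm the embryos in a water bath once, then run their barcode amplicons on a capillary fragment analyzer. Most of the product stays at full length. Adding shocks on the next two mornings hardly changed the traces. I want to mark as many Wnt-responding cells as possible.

Change the heating before you change the guides. A shock likely produces only a brief burst of CreERT2, so even three bursts on separate days can leave Cas9 locked in most cells. Many mild pulses with the drug always present can lift editing from a small minority to a large majority, with little apparent cost in survival.

Give your first shock at 8 hours post-fertilization (37°C, 35 minutes) and leave the embryos overnight in 10 µM 4-OHT at 28.5°C. At 24 hours, swap the bath for a thermocycler with its lid heat off. Put one embryo in each PCR tube with 100 µl of medium containing 10 µM 4-OHT. **Program 16 rounds of 37°C for 25 minutes and 28.5°C for 45 minutes.** Replace the solution after round four. At about 48 hours, give four more hours of drug in dishes at 28.5°C, then wash.

Expect bigger deletions, so keep your short peaks. The schedule has only thin support, from a Notch recorder. Check yours by sequencing alongside once-shocked siblings and siblings cycled without drug, and count survivors until day six.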